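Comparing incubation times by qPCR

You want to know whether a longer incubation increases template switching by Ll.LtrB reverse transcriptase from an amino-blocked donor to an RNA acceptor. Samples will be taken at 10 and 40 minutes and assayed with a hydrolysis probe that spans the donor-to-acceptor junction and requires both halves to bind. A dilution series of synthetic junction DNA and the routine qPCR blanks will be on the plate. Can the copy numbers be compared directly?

These readings arise when the polymerase cleaves probe bound across the junction, releasing fluorescence as that sequence is amplified. Measurements based on length are more vulnerable, because this reverse transcriptase can switch to a second donor despite the block and make acceptor-free cDNA of nearly the expected size. Such molecules lack your probe's target, so they give no signal here. You have no need to sequence bands or treat the values as upper bounds on their account. Read copy numbers from the standard curve and compare the two times directly.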